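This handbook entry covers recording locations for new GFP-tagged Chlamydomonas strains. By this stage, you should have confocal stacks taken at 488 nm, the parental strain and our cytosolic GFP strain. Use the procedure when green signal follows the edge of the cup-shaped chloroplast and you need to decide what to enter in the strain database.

1. Leave the envelope annotation blank for now. Chloroplast autofluorescence can outline the cup in the green channel, even though chlorophyll mainly emits red light.
2. Image the parent with unchanged power, gain and display settings, because background strength in our algae must be measured directly.
3. Compare green-channel lifetimes at the edge, inside the chloroplast and in the cytosolic GFP strain. This is the essential test because it identifies the emitter. GFP typically gives 2–3 ns, and background is usually shorter-lived. Spectral unmixing against GFP and parental chloroplasts can substitute.
4. Scan wavelengths and reimage to improve contrast, beginning at 482 nm excitation and 525–542 nm emission. Confirm that reference GFP stays bright, since dimming everything proves nothing.
5. Record autofluorescence if the edge lacks GFP's lifetime or selectively disappears. Write "not detected" for the envelope, because trace protein could be missed.
6. Follow up verified GFP with markers or immunogold before entering "envelope," because neighboring cytosol and membranes can follow the same contour.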